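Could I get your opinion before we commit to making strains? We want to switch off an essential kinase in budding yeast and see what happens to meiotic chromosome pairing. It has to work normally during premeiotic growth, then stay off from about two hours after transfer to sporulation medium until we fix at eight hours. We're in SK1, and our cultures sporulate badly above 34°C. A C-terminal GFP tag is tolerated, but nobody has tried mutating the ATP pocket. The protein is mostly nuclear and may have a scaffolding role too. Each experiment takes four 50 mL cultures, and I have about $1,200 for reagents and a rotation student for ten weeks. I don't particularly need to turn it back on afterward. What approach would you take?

I would use an auxin-inducible degron. Your protein tolerates a C-terminal tag, nuclear proteins generally degrade well, and depletion removes any scaffolding function along with the activity. Temperature-sensitive alleles are a poor fit for your sporulation limit, and a CLB2 promoter swap wouldn't let you choose the two-hour start.

Tag the endogenous gene with a small AID plus an epitope, and request an SK1 strain with copper-inducible OsTIR1 from a meiosis lab, which limits degradation during premeiotic growth. Both copies of the kinase must be tagged. Add 50 µM copper sulfate at about 90 minutes and 1 mM IAA at two hours, moving both earlier if the protein must already be gone by then. Depletion often takes 30 to 60 minutes, and you can redose at five hours if it rebounds. IAA is cheap at this scale, leaving most of your budget for oligos, sequencing and antibody.

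Make your four cultures the tagged and untagged TIR1 strains, each with auxin or vehicle, and all with copper. Allow four weeks for strains, two for validation and four for experiments. Before scoring pairing, confirm normal sporulation and spore viability without auxin, and blot at two, three, five and eight hours. Follow DNA replication by flow cytometry too, because two hours is around premeiotic S phase and a replication delay could look like a pairing defect. If that happens, add auxin later. Pairing may be over by eight hours in your controls, so fix samples at four and six hours as well, or use ndt80 deletion strains to hold cells in pachytene.

If you see depletion without auxin or toxicity from it, switch to OsTIR1(F74G) with low micromolar 5-Ph-IAA. An analog-sensitive allele is better if you specifically want to test catalytic activity, and it acts within minutes. However, an untested gatekeeper mutation may cripple the kinase, and inhibitor for 50 mL cultures adds up, so I would save it for the follow-up.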